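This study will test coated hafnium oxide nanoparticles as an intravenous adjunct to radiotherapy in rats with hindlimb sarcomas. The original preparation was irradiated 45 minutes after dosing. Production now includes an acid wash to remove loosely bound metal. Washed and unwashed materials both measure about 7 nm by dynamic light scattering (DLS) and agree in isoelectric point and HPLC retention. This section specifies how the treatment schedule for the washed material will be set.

The interval will be chosen from a new blood and tissue time course, supported by Taylor dispersion sizing. Agreement in routine assays does not establish equal pharmacokinetics. Washing may deplete the smallest particles, and DLS, which weights by the sixth power of diameter, can overlook a 1–2 nm change. Near the renal threshold of 6–8 nm, that could prolong circulation by hours.

**Sizing.** Both materials will be run side by side with ICP-MS detection. Each trace will be fitted as a sum of Gaussians to distinguish particles from fragments. For each component, D = r²t/(24σ²), where r is capillary radius, t is mean elution time and σ² is temporal variance. Diameter equals kT/(3πηD), where kT is thermal energy and η is viscosity. Animal sampling will proceed even if diameters agree.

**Sampling.** Tumor-bearing rats will receive the treatment dose. At least three per material will be sampled at each of 45 minutes, 1, 4 and 24 hours, and 7 days. Hafnium will be quantified in blood, tumor, kidney, liver, spleen, and in-field skin, muscle and bone.

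**Primary decision.** Each material will be assigned a time at which tumor content remains high and blood and in-field normal tissue levels have dropped. Maximum tumor uptake alone will not qualify, because heavy circulation at that moment could amplify the dose to the healthy limb. Intermediate times will be added if clearance occurs between samples.

**Supporting checks.** Increased liver uptake will trigger liver enzyme assays and histology. If a second metal is included as a label, tissue ratios will be compared with the injected ratio, with agreement supporting but not proving stability.

**Interpretation.** If the schedules differ, matched-interval groups will be added before any efficacy difference is attributed to composition. The rationale rests on limited mouse evidence and an unconfirmed size mechanism, so the rat measurements will govern.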